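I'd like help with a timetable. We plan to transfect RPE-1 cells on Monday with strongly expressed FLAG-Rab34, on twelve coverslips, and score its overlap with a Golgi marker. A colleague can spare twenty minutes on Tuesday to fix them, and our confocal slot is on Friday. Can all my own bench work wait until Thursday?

That depends on what has to precede the fixative, because you're looking for the anchored share of an overabundant protein that also floats free. In such experiments the unanchored share can fill the cell with signal, and once it is crosslinked, no detergent will clear it. Any cytosolic Rab34 present on Tuesday will still be there on Friday, where it could lower your overlap scores or make the Golgi look empty.

Overexpressed Rab12 can behave this way in HeLa cells, with the tag at either end, and washing out the cytosol before fixation can expose its Golgi pool. Results elsewhere are mixed, so run a pilot with your protein the week before.

Wash live cells twice in cold buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate). Add 40 µg/mL digitonin in that buffer for 5 minutes on ice. Rinse, give 5 minutes in fivefold buffer, rinse again and fix. Compare with unextracted and untransfected coverslips, looking for less haze, an intact Golgi and no FLAG signal in untransfected cells. Use less digitonin if cells lift.

If the pilot uncovers a Golgi pool, book yourself about an hour on Tuesday to extract and then fix. Only the antibody staining can wait until Thursday.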